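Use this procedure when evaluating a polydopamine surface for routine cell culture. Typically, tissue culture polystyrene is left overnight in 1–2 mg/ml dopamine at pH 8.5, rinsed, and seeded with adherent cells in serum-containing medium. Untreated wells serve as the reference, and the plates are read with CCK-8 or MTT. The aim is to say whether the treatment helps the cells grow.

1. Read within 12 hours and at 24, 48 and 72 hours, dividing each blank-corrected value by its time-matched control. Expect an early lead and then a deficit, because contact with polydopamine alone can strengthen attachment while slowing division. One reading hides this reversal.
2. Keep seeding to about 4,000 cells or fewer per well in 96-well plates, so controls have room to grow.
3. Divide signal by cell number estimated from DNA. An unchanged ratio shows that a lower total reflects fewer cells. Low signal alone does not prove cytotoxicity.
4. Measure EdU incorporation to confirm that division has slowed.
5. Treat collagen-grafted coatings as a separate group, since they can raise the signal. Serum is no substitute for grafting.
6. Incubate the reagent and its colored product on cell-free coatings to detect interference. Test free particles on cells too, remembering that their harmlessness does not exclude a contact effect.
7. Pilot several concentrations and coating times. Light coatings may do nothing detectable, and other laboratories report mixed outcomes.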